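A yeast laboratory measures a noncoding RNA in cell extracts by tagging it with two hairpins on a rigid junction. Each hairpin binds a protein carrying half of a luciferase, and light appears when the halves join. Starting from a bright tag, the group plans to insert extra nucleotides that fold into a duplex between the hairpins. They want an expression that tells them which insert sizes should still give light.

Light requires contact, and a rigid duplex fixes both direction and separation. Each pair consumes two nucleotides, so n inserted nucleotides give n/2 helical steps. Rotation is therefore 33 × n/2 degrees and extension is 0.28 × n/2 nm, half what counting nucleotides suggests. Near n = 11, the halves face apart and light can disappear, even with flexible linkers. Near n = 22, they realign and distance only dims it. Junctions can shift both values by several nucleotides, and evidence covers one scaffold family, so verify by scanning n from 0 to 24.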